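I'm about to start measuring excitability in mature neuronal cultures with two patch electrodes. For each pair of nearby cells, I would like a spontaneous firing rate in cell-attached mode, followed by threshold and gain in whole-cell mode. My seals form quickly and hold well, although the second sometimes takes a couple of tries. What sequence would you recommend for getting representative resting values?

Make both seals, pause for 10 minutes (5 at the very least), log spontaneous spikes, and finish with current injections. Count from your final approach, since failed tries also stimulate the culture.

A pipette pushing fluid and pressing on membrane starts a traveling calcium signal, and the surrounding cells it activates stay unusually excitable for minutes. Recording promptly would capture that state. Neither a bath-solution fill nor steady input resistance protects you.

This timing rests on limited evidence from neighboring cells in rat cultures, so verify that your rates and thresholds have stopped drifting by then.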